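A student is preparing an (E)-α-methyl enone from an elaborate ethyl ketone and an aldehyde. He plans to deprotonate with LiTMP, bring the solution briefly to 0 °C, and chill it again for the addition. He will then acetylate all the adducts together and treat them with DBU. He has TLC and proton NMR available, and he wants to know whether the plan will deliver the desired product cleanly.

The customary argument says that E1cB elimination turns every adduct into the more stable E alkene, but this sequence does not always converge.

**Which operation puts the geometry at risk?** The warming to 0 °C does. Taking such an enolate above −30 °C can leave roughly 25% Z in the final product, even if it is chilled again. A changed mixture of aldol diastereomers is a plausible but unproven explanation.

**What should he do instead?** He should add 2 equivalents of LiTMP at −78 °C, stir for half an hour, and allow 20 minutes at −50 °C by internal thermometer. The aldehyde goes in after cooling back to −78 °C. He may still pool the adducts, but surplus DBU is no substitute for cold enolization.

**How can he tell whether it worked?** TLC conversion cannot tell him. He must finish the elimination and integrate the crude β-vinyl resonances, where E usually lies downfield. Since the known scope is small, he should compare enolization temperatures this way before committing his stock.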